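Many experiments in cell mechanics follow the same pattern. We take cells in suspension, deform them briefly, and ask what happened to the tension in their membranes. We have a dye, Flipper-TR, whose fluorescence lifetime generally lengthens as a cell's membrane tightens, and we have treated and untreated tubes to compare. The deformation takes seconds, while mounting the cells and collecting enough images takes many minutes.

By then, you may be measuring recovery. So stain the cells alive, deform them, and immediately give them 4% paraformaldehyde for 15 minutes. You might expect fixation to erase the signal, yet stretched cells can still read higher afterward. What matters most is fixing before they relax. Report relative differences against controls fixed identically. The evidence is still narrow, so test your own cells by fixing one sample swollen in half-strength saline and another in full-strength saline. Only if the swollen sample reads higher can you interpret an unchanged experimental lifetime.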